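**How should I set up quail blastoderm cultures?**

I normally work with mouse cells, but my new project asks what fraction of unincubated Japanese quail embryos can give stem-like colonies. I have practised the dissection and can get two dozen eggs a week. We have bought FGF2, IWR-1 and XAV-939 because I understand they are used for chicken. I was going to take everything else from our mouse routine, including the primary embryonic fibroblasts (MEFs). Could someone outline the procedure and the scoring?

**Best answer**

Get STO cells before you begin. With your medium, chicken blastoderm cells largely differentiate on MEFs, leaving around a tenth of embryos productive, whereas the STO mouse line supports colonies from the large majority. Using both inhibitors does not make up for MEFs. The reason is unknown, and this rests on limited chicken evidence, so quail may behave differently. Start with STO, put some spare embryos on MEFs alongside, and pilot your inhibitor doses too.

1. Grow STO in DMEM with 10% fetal bovine serum.
2. Treat with 10 µg/mL mitomycin C for two hours, wash, and freeze enough vials to cover derivation and later passages.
3. Thaw onto 24-well plates coated with 0.1% gelatin one day ahead.
4. Gently pipette each area pellucida apart and give it its own well, with IWR-1, XAV-939 and 4 ng/mL FGF2.
5. Feed daily. After two to three days, apply Accutase for five to seven minutes and move the cells to new STO in 12-well plates.

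Leave two other mouse habits behind. In chicken cultures, FGF2 at 10–20 ng/mL makes passaging worse, and PD0325901 and CHIR-99021 each reduce colony formation. If most wells differentiate, look at the feeders before reaching for more growth factor.

Score an embryo as positive if it gives flat colonies whose cells have large nuclei and conspicuous nucleoli. Your efficiency is positive embryos divided by embryos seeded. Back that up by measuring POUV, SOX2 and NANOG against fresh blastoderm and testing embryoid bodies for all three germ layers. Stain for SSEA-1 as well, after checking that it is informative in quail.

Plan for a short culture life. Even chicken cells persist for just several passages and express pluripotency genes more weakly than the embryo does. Freeze early, check a thawed vial, and don't take differentiation in a dish as proof of germline potential.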